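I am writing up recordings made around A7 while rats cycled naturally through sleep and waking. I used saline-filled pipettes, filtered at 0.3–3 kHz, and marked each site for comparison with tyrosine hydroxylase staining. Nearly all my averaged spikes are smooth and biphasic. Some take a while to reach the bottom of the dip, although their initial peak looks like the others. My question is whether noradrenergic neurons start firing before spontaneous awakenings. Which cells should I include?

The late dip after a normal-looking peak is your best clue. An ordinary spike that is simply slow has both phases prolonged, whereas a selectively delayed trough suggests a noradrenergic cell. Total duration blurs this difference, and a smooth outline excludes nothing, because these neurons often have no notch.

First, put a number on the delay. With peaks facing up and onset defined the same way throughout, take D2 from onset to the post-peak baseline crossing and D3 from onset to the bottom of the dip. Work out D3/D2. Expect about 1.5 for ordinary cells, and consider anything beyond about 1.7 a candidate.

Next, inspect the distribution before aligning any firing to awakenings. The dividing value has not been independently confirmed, so move it to your own gap, and make no division if the values run together.

Finally, include candidates whose marks fall among tyrosine hydroxylase-positive neurons, describing them as putative. Repeat the awakening analysis with near-threshold cells reassigned to see whether your conclusion holds.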